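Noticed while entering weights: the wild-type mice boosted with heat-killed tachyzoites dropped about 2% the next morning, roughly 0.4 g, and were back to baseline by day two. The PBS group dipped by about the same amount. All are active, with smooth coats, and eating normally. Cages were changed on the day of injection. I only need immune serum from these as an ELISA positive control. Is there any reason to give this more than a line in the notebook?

No, a line is enough. A 0.4 g dip is within normal daily variation, and the matching dip in the PBS group points to handling and the cage change. Something like "About 2% weight loss in both groups after injection and cage change, recovered by day two, all clinically well" covers it. Carry on and collect the serum as planned.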